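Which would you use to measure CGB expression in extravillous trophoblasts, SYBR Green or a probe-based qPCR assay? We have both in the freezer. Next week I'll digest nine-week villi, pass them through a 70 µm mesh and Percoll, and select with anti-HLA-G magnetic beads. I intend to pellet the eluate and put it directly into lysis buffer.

Either works if validated, but neither tells you which cells supplied the RNA. Your eluate can contain syncytiotrophoblast fragments full of CGB transcripts, even after the mesh and Percoll.

Hold off on lysis until you have viewed about 600 objects with Hoechst, looking for large multinucleated bodies that aren't cell clumps. If there are any, hand-pipette some small, single-nucleus cells under the microscope and verify high HLA-G and MMP2. Run them beside whole eluate with your better-validated assay. If the eluate has markedly more normalized CGB, use picked cells for your measurement.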